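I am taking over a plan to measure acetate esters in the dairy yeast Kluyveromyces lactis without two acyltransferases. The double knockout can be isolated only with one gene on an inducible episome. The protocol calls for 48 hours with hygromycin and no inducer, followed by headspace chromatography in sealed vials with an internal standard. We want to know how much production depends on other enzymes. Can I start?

Evaporation is the familiar worry with esters, but sealed vials and the internal standard address it.

I am less comfortable that the strain keeps a backup gene simply because it couldn't be isolated without one. Isolation can miss cells that are quite capable of living, and an uninduced backup is rarely silent. Any ester made by leaked acyltransferase would be credited to other enzymes, inflating their share. Hygromycin and episome burden could change metabolism in either direction.

I know only limited bacterial evidence that a construction plasmid can be dispensable afterwards, so I need to test it here before accepting depletion. I'll freeze the strain, passage independent cultures in rich medium without drug or inducer, and confirm the earliest sensitive colonies by PCR. The parent, episome carrier and cured clones all go for sequencing, since matching clones could share an earlier mutation. Anything extra gets tested by supplying the intact gene and by knocking it out in the parent. If I get a healthy null that needs no suppressor, I'll measure its esters and growth against episome-free controls, without hygromycin or inducer.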